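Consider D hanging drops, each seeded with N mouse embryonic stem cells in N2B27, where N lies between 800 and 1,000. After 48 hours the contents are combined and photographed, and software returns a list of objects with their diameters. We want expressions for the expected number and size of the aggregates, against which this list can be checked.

The decisive detail is the pairing of N2B27 with a hanging drop. Cells collect into one mass in drops with serum and LIF, or in round-bottomed wells with N2B27, but this pairing typically leaves several unequal masses.

Let the mean number per drop be k. There are then Dk aggregates before collection, and recovering a fraction f gives Dkf. Assuming one per drop underestimates this by a factor of k.

At most DN cells are shared among those aggregates, so their mean starting content cannot exceed N/k. Volume is proportional to cell number, and diameter to its cube root. Equal spheres therefore have relative diameter k^(-1/3), or 63% when k is four. Because actual shares are unequal, report the complete distribution too.

Geometry cannot supply k, and existing evidence is sparse. Obtain it by photographing about ten drops just before combining them, using a matched batch if necessary. Set the software to retain the smallest aggregates seen. A total far below Dkf suggests unaccounted loss, fusion or overfiltering, even when it equals D.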